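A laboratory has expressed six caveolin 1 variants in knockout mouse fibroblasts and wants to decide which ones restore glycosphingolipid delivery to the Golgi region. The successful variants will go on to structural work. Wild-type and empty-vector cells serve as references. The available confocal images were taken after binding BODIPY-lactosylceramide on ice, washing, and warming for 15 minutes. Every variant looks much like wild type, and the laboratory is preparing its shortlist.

Rescue can be scored only under conditions in which the empty-vector cells show a defect. Caveolae bud slowly, and other routes probably carry most early uptake, so even an inactive variant can look normal at 15 minutes. Missorting develops over hours of lipid excess.

Keep every line in 5 µM albumin-complexed BODIPY-lactosylceramide for 3 hours at 37 °C. Wash, chase for 1 hour at 37 °C without probe, and add 20 nM LysoTracker Deep Red near the end. Image live. For each cell, calculate background-corrected BODIPY intensity within the LysoTracker mask divided by whole-cell intensity. Retain cold binding and 15-minute uptake as controls in which all lines should agree.

Empty-vector cells should accumulate lysosomal puncta, whereas wild-type cells should form a perinuclear pool, whose Golgi identity needs a marker. Shortlist variants that return the lysosomal fraction toward the wild-type value.

The supporting evidence is largely qualitative, and laboratories report mixed results. Before ranking variants, verify that several knockout clones show the defect and that normal caveolin 1 corrects it. Rescue under this load does not establish function at normal lipid levels.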